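Here is a natural killer cell with CD3 on its surface. CD3 belongs to T cells, but this cell acquired some by touching an activated one in culture, and routine analysis will now reject it as a T cell. The general trouble is that finding a marker doesn't guarantee that its original owner is there.

Take that thought to a fungus.

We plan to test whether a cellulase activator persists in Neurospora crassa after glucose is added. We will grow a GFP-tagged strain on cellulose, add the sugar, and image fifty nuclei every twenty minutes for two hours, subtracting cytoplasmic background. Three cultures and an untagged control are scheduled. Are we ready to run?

Notice that we infer the owner from its badge, with ample time for the two to separate. For CD3 read GFP, and for the T cell read the activator. The badge is left by destruction here, instead of being handed over, but we would again see an owner that is absent, and overestimate persistence.

In another fungus, Trichoderma reesei, GFP outlasts a degraded activator and apparently stays nuclear, so bright nuclei and dark cytoplasm mask the decline. We should suspect this in Neurospora and add a check before starting. Freeze biomass at every imaging time, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western, keeping free GFP, at 27 kDa, on the membrane. If the intact share falls, judge persistence by the full-length band.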